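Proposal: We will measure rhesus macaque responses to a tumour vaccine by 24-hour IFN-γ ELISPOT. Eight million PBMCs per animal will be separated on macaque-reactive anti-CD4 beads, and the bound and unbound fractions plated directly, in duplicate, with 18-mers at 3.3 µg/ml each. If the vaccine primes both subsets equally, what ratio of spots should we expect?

Review: One population is stripped of its neighbours while the other keeps them, and both get one dose. When populations differ in their needs, such handling can masquerade as biology.

I suspect you will see a false CD8 excess. In limited human tests, plating CD4 cells on beads cuts counts roughly threefold, possibly for lack of accessory cells. Your dose does about the same, for unknown reasons.

Human CD8 cells, however, give about as many spots on their beads as CD4-depleted PBMCs do, without added presenting cells. Capture CD8 instead, and one separation should still supply both assays. Give the bound cells 3.3 µg/ml per peptide and the unbound CD4 fraction 0.33 µg/ml. Because macaques may differ, first compare bound CD8 cells with CD4-depleted PBMCs from equal starting numbers in known responders, and titrate both fractions with matched DMSO.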